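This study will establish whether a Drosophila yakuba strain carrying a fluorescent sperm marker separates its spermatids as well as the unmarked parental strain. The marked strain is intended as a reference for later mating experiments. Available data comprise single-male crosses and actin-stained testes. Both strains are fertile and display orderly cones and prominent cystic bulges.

Such strains are usually accepted on fertility and cone appearance, but these can conceal failure in about half the cysts, because unaffected cysts provide sperm and cones can progress without enclosing spermatids. Evidence for this is sparse, so we will check directly. We will image mature cysts by transmission electron microscopy in several age-matched males per strain, excluding immature cysts, which normally share cytoplasm. Individual membrane enclosure and cytoplasm removal will be separate endpoints, since the first can succeed without the second. Acceptance requires both per-male failure fractions to match parental values within a prespecified margin.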